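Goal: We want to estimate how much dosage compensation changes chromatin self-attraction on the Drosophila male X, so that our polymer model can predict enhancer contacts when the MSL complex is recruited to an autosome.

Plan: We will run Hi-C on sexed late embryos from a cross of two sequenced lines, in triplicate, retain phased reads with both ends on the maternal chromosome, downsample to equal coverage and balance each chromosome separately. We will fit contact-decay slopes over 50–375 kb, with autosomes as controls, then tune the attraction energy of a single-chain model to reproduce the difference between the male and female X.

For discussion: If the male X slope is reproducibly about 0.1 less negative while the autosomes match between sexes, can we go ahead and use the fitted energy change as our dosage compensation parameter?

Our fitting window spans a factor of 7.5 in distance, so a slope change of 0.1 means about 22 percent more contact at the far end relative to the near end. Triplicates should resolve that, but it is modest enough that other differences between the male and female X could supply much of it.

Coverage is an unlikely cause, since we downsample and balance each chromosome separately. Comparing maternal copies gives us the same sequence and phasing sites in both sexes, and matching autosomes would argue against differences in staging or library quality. Keeping only reads with two maternal ends excludes contacts between homologues, but does it make the female X equivalent to a lone chromosome? Fly homologues pair in somatic cells, so the maternal X in females folded alongside a partner, whichever reads we retain. The male X has none. A lone fibre may bend more freely and reach distant sites more often, which could flatten its decay without any help from MSL. Our autosomes cannot reveal this, because they pair in both sexes.

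A single-chain fit would absorb any such effect into its attraction energy. We would risk overstating compensation and then applying that value to an autosome that still has its partner.

So we should not yet adopt the fitted change. We should first simulate paired and unpaired chromosomes with identical attraction energies, setting the pairing from our own reads between homologues and letting the chains refold. Counting only contacts within one copy would estimate the slope shift due to pairing, and we would fit a provisional compensation parameter to what remains.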